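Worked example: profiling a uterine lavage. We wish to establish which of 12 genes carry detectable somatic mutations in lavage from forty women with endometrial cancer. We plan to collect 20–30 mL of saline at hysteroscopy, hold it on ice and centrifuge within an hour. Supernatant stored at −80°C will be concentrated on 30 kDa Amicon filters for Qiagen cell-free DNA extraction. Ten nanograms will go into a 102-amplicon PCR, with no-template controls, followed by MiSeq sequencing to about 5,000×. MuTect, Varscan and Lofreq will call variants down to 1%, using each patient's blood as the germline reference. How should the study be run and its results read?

A wrong result with clean controls would most plausibly be a sequence change created during processing. No-template controls reveal contamination but contain no DNA to damage or miscopy, and three callers examining the same reads can agree on the same artefact.

The size of that risk follows from the input. Ten nanograms is about 3,000 haploid genome copies, so a 1% variant represents roughly 30 molecules and 50 reads at 5,000×. A damaged base or first-cycle polymerase error affects one strand among about 6,000, contributing around 0.02%. Even if only a fifth of the fragments span an amplicon, this is roughly 0.1%. Chilled, promptly spun, unfixed material suffers little deamination, and ultrafiltration and silica extraction are chemically mild. Processing errors should therefore fall well below the threshold. The exceptions are error-prone contexts such as homopolymers, which tend to recur across patients and in blood sequenced with the same panel.

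A second risk is one of interpretation. Benign endometrium can carry mutant clones, including in PIK3CA and KRAS, which blood subtraction will not remove. These are nevertheless real somatic mutations in lavage, so they matter only if the claim is extended to tumour origin or diagnosis.

The study can run as planned, using a high-fidelity polymerase, processing blood DNA through the same panel, and checking depth for each amplicon. Well-covered calls above 1% that are absent from blood and from recurrent background can be read as real somatic mutations, with borderline calls confirmed from a fresh aliquot. Results should be reported by gene and patient with allele fractions. A negative means that nothing was detected at about 1% in the covered regions, and assigning a positive to the cancer itself would require matched tumour sequence.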